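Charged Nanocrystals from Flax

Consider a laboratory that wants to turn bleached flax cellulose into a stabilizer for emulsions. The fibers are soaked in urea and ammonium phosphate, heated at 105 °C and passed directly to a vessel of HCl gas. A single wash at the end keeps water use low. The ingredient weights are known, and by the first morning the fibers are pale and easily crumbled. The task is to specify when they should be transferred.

Transfer should wait until decomposition has essentially finished, which is long after drying. Cellulose carrying residues from an incomplete urea cure blackens almost instantly in HCl gas at room temperature, and the change is permanent. Appearance cannot identify a finished cure, since white fibers may be unready and lightly browned ones may be sound.

Instead, calculate R = current sample mass / initial dry solids, excluding water of hydration from the denominator. During ventilated heating, R falls quickly as water evaporates, linearly as urea decomposes, and then more slowly as labile products break down. End the cure when R nearly levels off just above 1 − (urea mass / initial dry solids). Allow two to three days. Higher temperatures shorten the wait at the cost of more cellulose degradation.

This timing comes from cotton with a sodium phosphate formulation. Ammonium phosphate probably poses the same risk, but flax needs its own curve. Confirm readiness by blending, conditioning to about 6% moisture and exposing a small sample. Blackening calls for further curing of the remainder.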